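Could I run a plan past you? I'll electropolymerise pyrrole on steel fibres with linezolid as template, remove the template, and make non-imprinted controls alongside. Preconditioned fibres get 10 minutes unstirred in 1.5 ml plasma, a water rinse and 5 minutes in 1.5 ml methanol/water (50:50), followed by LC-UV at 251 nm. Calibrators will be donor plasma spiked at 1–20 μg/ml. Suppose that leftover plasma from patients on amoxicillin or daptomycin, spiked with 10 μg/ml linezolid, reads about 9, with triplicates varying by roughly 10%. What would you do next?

Your detector counts anything that absorbs at 251 nm at linezolid's retention time, so competition on the fibre would lower the result and coelution would raise it. Competition has little support here. With 10% scatter, a triplicate mean has a standard error of roughly 0.5 μg/ml before calibration error, so 9 is compatible with 10. Amoxicillin is very polar, while daptomycin is bulky and mostly protein-bound, making neither a likely strong competitor.

A coeluting compound could conceal a larger loss, but it would have to survive the rinse, match linezolid's retention and compensate by about the right amount in both patient groups. That is unlikely, and unspiked aliquots will check it easily.

You could also get this result without any imprinting, because ordinary polypyrrole adsorbs drugs and plasma calibration corrects for low recovery. That would leave the assay usable, and your non-imprinted fibres already address it through comparison of absolute peak areas.

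I would accept roughly 90% accuracy as within the usual ±15% and proceed with validation, leaving the extraction unchanged. Include unspiked patient plasma and low linezolid concentrations with peak levels of the other antibiotics, then move to samples from patients receiving linezolid.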